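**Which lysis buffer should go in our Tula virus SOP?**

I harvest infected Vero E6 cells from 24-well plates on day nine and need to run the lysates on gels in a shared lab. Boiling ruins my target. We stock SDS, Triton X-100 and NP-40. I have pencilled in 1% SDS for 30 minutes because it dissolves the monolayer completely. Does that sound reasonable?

Start with 0.5% NP-40 for 30 minutes, and confirm it on your own infected cells before anything leaves. Odd as it sounds, you should expect unheated 1% SDS to leave live hantavirus in that lysate. It works well on free particles, so checking it against virus stock would falsely reassure you. Viscous lysate might shield virus, but the cause is unproven. Triton is not a dependable replacement either.

Here is how to check:

1. Lyse several of your fullest wells in the least complete buffer you would ever use.
2. Wash out the detergent with two cycles of dilution and 100-kDa ultrafiltration.
3. Process saline-treated infected wells alongside. Also add a trace of virus to processed uninfected lysate, because leftover micelles could hide survivors. Both must come up positive.
4. Grow everything on fresh cells for 7–9 days or longer, ideally with extra passages.
5. Look for immunostained plaques from the supernatants, since Tula causes little visible damage.

A single positive treated well disqualifies the buffer. The case for NP-40 rests on little data, so have your biosafety officer approve your own results.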